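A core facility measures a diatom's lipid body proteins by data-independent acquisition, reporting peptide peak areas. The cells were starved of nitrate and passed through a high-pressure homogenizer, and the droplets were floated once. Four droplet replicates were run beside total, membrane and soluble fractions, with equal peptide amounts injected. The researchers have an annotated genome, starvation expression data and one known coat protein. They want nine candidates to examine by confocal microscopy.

These data arise from equal loads of digested protein, so each signal reflects a protein's share of its fraction. Harsh breakage may add debris to the droplets and scatter coat proteins into the controls. That explanation is untested, but a real coat protein can be abundant and entirely unenriched.

**1. Would ratios near one for the known coat protein mean starting again?**

They would not. Proceed if staining shows intact droplets and that protein is abundant. Do not calibrate a threshold on its ratios either, since they do not separate it from background. Measuring peak areas does nothing to change what the fractions contain.

**2. How should the nine be chosen?**

Retain proteins identified by two or more peptides and found in all four droplet replicates. Correct for size by dividing summed peak area by the number of theoretically observable peptides, much as spectral counts are divided by length. Divide by the sample's sum of these values and average across replicates. Calculate a separate ratio to each control, marking absences.

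Being in the top 10% by abundance is enough for admission. So is any one of exclusive detection, more than tenfold enrichment over any control, more than fivefold induction, or homology suggesting lipid function. This pool will hold many doubtful entries, so the decisive move is to put obvious contaminants aside and take most candidates from the top of the abundance ranking. At similar abundance, favour enrichment over all controls, but keep a few plentiful, unenriched proteins, particularly coat-like ones. Never advance a scarce protein merely for induction or insist on a hydrophobic anchor.

**3. How can the choices be checked?**

Image each fusion with a neutral lipid stain and expect fewer than half to overlap. A foreign host may lack necessary binding partners. The ranking has only narrow, retrospective support from spectral counting, so treat the thresholds as provisional and record whether abundance predicts your successes.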